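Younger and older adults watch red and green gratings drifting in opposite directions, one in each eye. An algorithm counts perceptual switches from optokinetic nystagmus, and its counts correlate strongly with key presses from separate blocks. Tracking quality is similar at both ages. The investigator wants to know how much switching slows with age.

Suppose each real switch is detected with probability h, and noise adds f detections per minute. A true rate T then yields M = hT + f. This inflates rates below f/(1 − h) and deflates higher ones while preserving correlation. Subtracting group means gives ΔM = hΔT, so the measured slowing probably understates the truth. Estimate h and f by regressing detected on reported rates, checking against replayed physical reversals. If both ages share the coefficients, report ΔM/h alongside ΔM. The model has had little testing, so verify the correction in held-out observers.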